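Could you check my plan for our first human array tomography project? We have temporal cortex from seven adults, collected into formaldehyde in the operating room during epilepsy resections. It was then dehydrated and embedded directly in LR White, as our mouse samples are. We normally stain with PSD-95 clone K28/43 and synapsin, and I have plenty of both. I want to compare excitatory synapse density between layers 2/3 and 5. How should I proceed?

A synapse is counted only if the antibody recognizes its epitope in the embedded tissue, and that depends on the clone and on what the tissue has been through. K28/43 loses almost all specific signal in resin-embedded autopsy cortex, and it labels nonspecifically after osmium. Those situations call for screening its sibling clones. Your cortex was fixed at surgery and embedded without osmium, and K28/43 works well in such material. Go ahead with your usual stain.

1. Cut ribbons of serial 70 nm sections from each patient, including both layers in the same ribbon where possible so that they share staining conditions.

2. Stain with K28/43, synapsin and a nuclear dye. Start at your mouse dilution and adjust it on the first ribbons, including your routine control without primary antibody.

3. Image both layers with the same settings, choosing fields without regard to their PSD-95 brightness, and align the sections into volumes.

4. Mask cell bodies, vessels and lipofuscin. Lipofuscin is common in adult human cortex, and its autofluorescence can be mistaken for labeling.

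5. Make the ordinary quality checks. Genuine PSD-95 puncta generally appear on at least two consecutive sections, adjoin synapsin and avoid nuclei.

6. Count PSD-95 puncta paired with synapsin, applying the same detection rules throughout. Divide by the sampled neuropil volume, which is the unmasked area in square micrometers, summed over all sections, multiplied by 0.07 µm.

7. Calculate one density per layer for each patient and compare the layers within patients. Your sample size is seven, however many fields you image.

Human origin alone gives you no reason to replace this antibody, so use the stock you have.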